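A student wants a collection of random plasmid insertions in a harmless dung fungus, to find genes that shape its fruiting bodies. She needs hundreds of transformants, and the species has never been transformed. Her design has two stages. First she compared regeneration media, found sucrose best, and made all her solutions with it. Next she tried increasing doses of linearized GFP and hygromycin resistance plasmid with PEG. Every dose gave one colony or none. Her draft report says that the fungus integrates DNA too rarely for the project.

**1. What would that quick conclusion get wrong?**

It blames the fungus for what may be a property of the solutions. An insertion library depends on the same PEG delivery step as any protoplast transformation, and the sugar used in that step can shift yields by more than tenfold, or abolish them. Her first stage measured only regrowth. The sugar that wins there can be nearly useless for transformation, and every DNA dose was tested in it.

**2. What experiment should she do instead?**

She should vary sugar and PEG together, since a poor setting of either hides a good setting of the other.

She makes three buffers by dissolving 20 g of mannitol, sorbitol or sucrose with 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0), adding water to 100 mL. Mannitol needs warming and may crystallize, which is no reason to exclude it. In each buffer she prepares PEG4000 at 20%, 40% and 60%.

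Using one protoplast harvest, she runs every pairing three times, alongside controls lacking DNA. Each reaction combines 10 µg plasmid with 200 µL of cells at 2 × 10⁷/mL in the relevant buffer. After half an hour on ice, she trickles in 1 mL of the corresponding PEG and waits another half hour. All reactions receive the same overnight recovery and selective agar. The pairing with the highest transformant count goes forward.

**3. What should she check before building the collection?**

She should subculture candidates six times, then compare their PCR results and fluorescence with the wild type. She should also try sucrose at the 1.10 M of the other sugars, since 200 g/L is only 0.58 M. Sucrose plates can be evaluated separately once the buffer is fixed. Finally, she should not presume the winner. Mannitol's advantage in Ilyonectria is unexplained and thinly documented, and plenty of fungi do well without it.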